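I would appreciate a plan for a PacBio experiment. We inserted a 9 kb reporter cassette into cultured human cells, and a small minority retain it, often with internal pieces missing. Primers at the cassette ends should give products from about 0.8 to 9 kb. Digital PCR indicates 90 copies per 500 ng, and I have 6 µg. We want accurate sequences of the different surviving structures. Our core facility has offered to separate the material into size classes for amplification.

Keep the sizes together initially, and divide the main PCR into four purified rounds. Raising a guessed short-to-long efficiency ratio to the fortieth power makes separation look essential, but greatly exaggerates the bias under this schedule. Fresh reagents and removal of primer artifacts probably explain why, although the mechanism is unconfirmed.

1. Set up about six independent 50 µl reactions, each containing 500 ng of DNA, LongAmp Taq, and outer primers. Run six cycles and clean with 1.0× beads.

2. Tag both ends in two cycles with nested primers bearing unique molecular identifiers and universal tails. Clean with 0.9× beads. A buffer favoring fragments above 1.5–2 kb may help long products, but check that your smallest survive.

3. Amplify all tagged material with universal primers for ten cycles, extending for ten minutes at 65°C.

4. Clean with 1.0× beads, elute in 30 µl, and put 10 µl into fresh mix. Continue until four rounds are finished, then clean again. This step matters most, so do not substitute forty uninterrupted cycles.

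5. Look for multiple bands reaching 9 kb, remembering that brightness reflects mass. Compare your yield with the facility's requirement, using fmol ≈ 1,515 × ng / mean length in bp.

6. Sequence, ensuring that library cleanup and read filters retain 0.8 kb products. Group reads by identifier pair, reject chimeric pairings, and build consensuses.

7. Merge similarly sized sequences above 99.5% identity, because pre-amplification gives each original several identifiers. Only recurrence in separate reactions demonstrates multiple copies.

8. Compare deduplicated lengths with a small limiting-dilution set. Accept the fractionation offer only if long structures are missing.

Expect to recover roughly a tenth of the input copies. Nearly identical copies will merge, altered primer sites cause dropouts, and a full size range does not establish true proportions. The amplification precedes sequencing and should transfer to PacBio, but pilot one reaction first.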